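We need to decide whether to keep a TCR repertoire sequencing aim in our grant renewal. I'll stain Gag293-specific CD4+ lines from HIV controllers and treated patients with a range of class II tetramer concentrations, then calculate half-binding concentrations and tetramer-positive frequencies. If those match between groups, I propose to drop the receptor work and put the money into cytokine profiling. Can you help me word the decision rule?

That rule could cancel the aim over a difference it cannot detect. Both of your measures are similar in these groups, yet controller lines stain detectably with less tetramer. They also respond to less peptide in ELISPOT despite comparable EC50s, which probably reflects a minor population with high-avidity TCRs.

Dilute the tetramer until staining in every line has dropped to background before the last tube. Include several negative controls, such as an irrelevant-peptide tetramer, and confirm that background is alike across groups. For each line, tabulate the lowest concentration staining at twice background or above, next to its half-binding value.

A stronger overall signal can stay detectable for more dilutions without any gain in avidity. Take off the background, set each line's maximum staining to 100%, and compare the resulting curves across all donors.

Write the rule this way: keep the sequencing aim if controllers still bind better at low concentrations after that adjustment. If the adjusted curves overlap and half-binding values match, move the money to cytokine profiling.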